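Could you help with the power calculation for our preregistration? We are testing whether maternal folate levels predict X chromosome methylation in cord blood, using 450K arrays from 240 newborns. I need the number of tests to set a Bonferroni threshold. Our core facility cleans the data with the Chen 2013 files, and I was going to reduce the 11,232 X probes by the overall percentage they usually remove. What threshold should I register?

Build the actual X probe set before registering anything. An overall percentage cannot give its size, because exclusion lists represent the sex chromosomes unevenly. Chen's cross-reactive file includes X and Y, whereas the polymorphic file removes nothing from either. You would subtract probes that never leave, set too lenient a threshold, and test sites where inherited variants can distort the readings.

1. Ask the core for both files, merge each with the manifest, and count unique IDs on every chromosome.
2. Replace the polymorphic file with a recent annotation whose X coverage you have confirmed the same way. Prefer one that considers the extension site and final five probe bases. Budget for approximately 150–180 X exclusions at minor allele frequencies over 1%. Definitions vary, so use your own count.
3. Apply the cross-reactive file, allowing for some 800–1,300 X exclusions, followed by detection and bead-count filters.
4. Count the survivors, N, directly, since exclusions can overlap. Calculate power at 0.05/N.

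Include the reference versions, frequency cutoff and each filter's removals by chromosome in your registration.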